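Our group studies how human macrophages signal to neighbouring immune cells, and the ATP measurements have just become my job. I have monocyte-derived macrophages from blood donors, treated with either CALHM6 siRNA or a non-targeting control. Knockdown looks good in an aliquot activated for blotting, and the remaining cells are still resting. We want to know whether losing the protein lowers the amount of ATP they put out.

The usual move with a CALHM channel is a short EDTA pulse, but that CALHM1 assay draws no detectable ATP through CALHM6, even when the protein is plentiful. It is probably held inside the cell until activation brings it to the surface. My control and knockdown cells could look identical for the wrong reason.

Instead, I will leave calcium at its normal level and allow ATP to build up during three undisturbed hours of stimulation at 37°C. Each well of a 48-well plate gets 150,000 cells in culture medium with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156. That inhibitor must be there throughout, because surface enzymes destroy ATP as it trickles out. Baseline wells receive it without the stimuli.

After a luciferase reading against medium-matched nanomolar standards, I will calculate (stimulated − baseline control) − (stimulated − baseline knockdown) for each donor. Residual protein may shrink that difference, and lysis may mimic it, so I will also measure LDH. The timing is borrowed from sparse mouse work and needs a pilot in human cells.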